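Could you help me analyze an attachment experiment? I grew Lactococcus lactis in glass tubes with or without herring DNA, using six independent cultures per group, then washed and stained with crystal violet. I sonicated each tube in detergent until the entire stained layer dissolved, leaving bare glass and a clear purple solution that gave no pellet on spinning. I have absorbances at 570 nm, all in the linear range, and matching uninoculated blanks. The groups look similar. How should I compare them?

Compare the readings you have. Matching absorbances can mislead when ethanol draws dye out of a layer that stays on the glass, because treatments may leave different amounts behind. That calls for a second elution with 10% acetic acid. Your whole layer dissolved, however, so all its dye is already in the solution you sampled.

Subtract the matching blanks and calculate the difference between group means with a 95% confidence interval, treating each culture as one replicate. Call staining unchanged only if that interval excludes effects large enough to matter.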